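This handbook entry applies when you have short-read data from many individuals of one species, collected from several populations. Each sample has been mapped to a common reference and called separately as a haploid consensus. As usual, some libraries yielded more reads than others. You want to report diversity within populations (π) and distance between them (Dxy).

Low-depth genomes look too similar to the reference and to each other, even when nearly complete. The probable causes are poor mapping of divergent reads and callers that favor the reference.

1. Mask each genome separately to limit errors. Start by excluding mapping quality below 20, consensus quality below about 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives.

2. Calculate pairwise distance as differences divided by sites called in both genomes, including invariant sites. **Do not require calls in most or all samples.** Variable sites fail most often, so this can remove most variation while appearing to cure the bias.

3. Plot depth against distance to the reference and mean distance to a fixed panel. The panel should be about equally related to all populations, so ancestry cannot imitate depth.

4. **Keep genomes above the depth where the curve flattens.** This is the main control. Evidence across species is thin, so take the cutoff from your own plot.

5. Average their distances within populations for π and between populations for Dxy, by chromosome arm.

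6. Where fewer than two genomes qualify, divide that population's π by π from similar-depth genomes of one well-sampled population, over identical regions. Both then carry similar bias.

7. Replot, because some slope may remain. If it rivals your population differences, one option is multiplying by f(standard depth)/f(observed depth), where f is the fitted curve.

8. Test any completeness filter by tightening it gradually. Falling per-site polymorphism, π or reference distance means it selectively removes variation.

9. Repeat without admixed tracts and inverted chromosomes, which can raise diversity.

Emphasize relative comparisons, since even deep genomes may understate diversity. Expect possibly smaller effects with few genomes, low diversity or uniformly deep sequencing. If every sample is shallow, use genotype likelihoods instead.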